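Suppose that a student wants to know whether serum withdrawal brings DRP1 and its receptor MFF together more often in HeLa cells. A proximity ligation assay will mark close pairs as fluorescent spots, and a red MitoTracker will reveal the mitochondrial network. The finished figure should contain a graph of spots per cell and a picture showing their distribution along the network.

The graph and the picture are best made from different coverslips. Loading MitoTracker before fixation has been accompanied by fewer spots in practical work, to an unknown extent. That experience concerns Red CM-H2XRos and another protein pair in HCT116 cells, but HeLa cells should not be presumed exempt. Staining every sample therefore risks an undercount, and parallel coverslips are a reasonable, though unproven, safeguard.

For each condition, prepare one set without dye and load a second while alive, then fix and assay them together. The graph comes from the first set. Record z-stacks spanning entire cells, form maximum projections, and use one threshold chosen from dye-free negative controls. Spots per cell equals total spots divided by nuclei.

The picture comes from single optical sections of the second set, because projection can place a spot over a mitochondrion at another depth. Mitochondrial content should also be measured and, if it differs, used to normalize the counts alongside the raw values.

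The student should judge the effect of serum withdrawal from the unstained cells.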